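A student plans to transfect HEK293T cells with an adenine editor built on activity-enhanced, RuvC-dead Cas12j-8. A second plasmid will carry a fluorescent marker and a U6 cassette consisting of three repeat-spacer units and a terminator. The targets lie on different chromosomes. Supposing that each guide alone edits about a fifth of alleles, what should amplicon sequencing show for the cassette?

Any prediction from the protein's missing activity involves a jump from the test tube to the cell. Such jumps can fail, because a requirement measured among a few purified components need not hold among thousands.

Cas12j uses RuvC to process arrays in vitro, so the student might predict almost no editing and abandon the cassette. That prediction would be too low. In HEK293T cells, this editor performs about as well with three-spacer arrays as with single guides, and editing reportedly persists without a 3′ HDV ribozyme. The evidence covers few spacer sets, and the mechanism is unknown.

She should therefore expect roughly a fifth of alleles edited at each site. To confirm it, she should run the single guides and their mixture alongside, with equal editor and total guide DNA, scoring the same base at each site. If the bare cassette matches the mixture within replicate variation, she should keep it without adding processing elements.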